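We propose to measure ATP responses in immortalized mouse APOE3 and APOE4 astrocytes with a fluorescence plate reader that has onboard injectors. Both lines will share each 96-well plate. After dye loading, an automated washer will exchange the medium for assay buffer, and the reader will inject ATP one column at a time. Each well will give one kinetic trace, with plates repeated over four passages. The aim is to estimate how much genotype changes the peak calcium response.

A quick run in standard assay buffer would wrongly suggest that genotype has no effect on the peak. APOE3 peaks reach APOE4 levels after 2-5 minutes without serum, less time than a plate usually waits to be read. That removes a difference of about 2.5-fold, whichever instrument collects the light.

The washer, wells and injectors will therefore all contain phenol-red-free DMEM with 10% fetal bovine serum at pH 7.4. Loaded cells will be washed three times and rested in it for 20-30 minutes. We will read a baseline, inject ATP to a final 100 µM and calculate each well's peak rise above rest, subtracting background from cell-free wells of the same medium.

Designated withdrawal wells will be switched to buffer 2-5 minutes before their own reading and will receive ATP from a separate serum-free supply. Reversal wells will get five minutes back in complete serum first. Both groups will be analyzed separately.

The primary estimate will be the APOE4-to-APOE3 peak ratio, calculated for each passage from wells kept in serum throughout.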